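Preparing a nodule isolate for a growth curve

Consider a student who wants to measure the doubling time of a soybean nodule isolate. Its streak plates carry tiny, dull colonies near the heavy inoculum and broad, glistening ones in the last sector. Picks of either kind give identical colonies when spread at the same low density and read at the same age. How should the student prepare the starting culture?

Ordinary single-colony streaking is appropriate. Two colony types call for more work when they keep returning from single colonies under uniform conditions. A soybean isolate that behaves that way can contain two bacteria that streaking has failed to separate.

The deciding fact here is that the difference disappears once density and age are equal. Crowded colonies compete for nutrients and stay small, while well-spaced colonies grow larger and accumulate more slime. Their descendants do not inherit these appearances, so the plates give no reason for special separation treatment or for calling the isolate dimorphic.

The student should restreak a well-isolated colony and use the resulting growth to start replicate broth cultures. Optical density is then read at regular intervals, and its natural logarithm is plotted against time. The slope of the straight portion is the specific growth rate. Divide ln 2 by that slope and report one doubling time for the isolate.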